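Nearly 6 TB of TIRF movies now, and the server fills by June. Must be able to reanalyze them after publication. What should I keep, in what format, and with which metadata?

Keep every raw movie behind your results, including controls, and delete only documented failures and regenerable intermediates.

1. Use losslessly compressed OME-TIFF at the original bit depth, which often saves 30–50%. Verify pixels and metadata before deleting originals.

2. Keep dark frames, flat fields, channel registration movies, traces, selection decisions and versioned analysis code with its settings.

3. Record sample, labels, buffer, temperature, date, pixel size, exposure, frame interval, laser powers, excitation sequence, filters, objective, camera and gain. Link movies to figures in a CSV index.

4. Store two checksummed copies in separate places, such as institutional tape and cloud archive, and test a restore before clearing the server.

Ask IT for archive space now, and deposit the published datasets in the free BioImage Archive.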